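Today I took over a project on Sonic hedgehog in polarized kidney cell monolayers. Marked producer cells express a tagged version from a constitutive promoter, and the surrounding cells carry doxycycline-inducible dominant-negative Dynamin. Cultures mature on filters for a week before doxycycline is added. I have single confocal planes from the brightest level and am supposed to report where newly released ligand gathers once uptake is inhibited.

A week of secretion precedes the block, so the brightest level may mainly show older ligand. In fly wing discs, history changes the answer: constitutive Hedgehog collects on basal membranes after a block, while Hedgehog induced with the block forms apically biased puncta without that accumulation. Whether mammalian cells do likewise is something I must test.

I will put the ligand under a separate inducible switch and turn it on when transferrin uptake shows that the block has taken hold. Producers will keep normal Dynamin. Uninduced, unblocked and constitutive cultures will run in parallel, and I will check for ligand leaking out before induction.

Then I will image from the filter to above the apical surface in roughly 0.5 µm steps, letting side views determine which planes to show. Uninduced cultures will set my detection thresholds. I will score spots against cortical phalloidin, measure their shortest 3D distances to producers and normalize counts within each filter. If the two expression histories disagree, the freshly induced cultures answer my question about location, though neither reveals the route.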